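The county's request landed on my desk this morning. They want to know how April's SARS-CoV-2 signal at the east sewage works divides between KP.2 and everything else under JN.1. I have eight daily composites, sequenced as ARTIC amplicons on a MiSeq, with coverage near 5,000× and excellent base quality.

These are close relatives, and April's genomes will have extra mutations, some shared across the boundary. One barcode per lineage could therefore misassign them while depth and bootstrap intervals look reassuring. I should estimate individual haplotypes before assigning totals. I'll feed WEPP the reads, primers, reference and complete lineage-labeled mutation-annotated tree spanning April. Then I'll add its fitted proportions into KP.2 and remaining JN.1, resolving aliases and counting each haplotype once. If indistinguishable haplotypes sit on both sides, the county gets one pooled figure.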